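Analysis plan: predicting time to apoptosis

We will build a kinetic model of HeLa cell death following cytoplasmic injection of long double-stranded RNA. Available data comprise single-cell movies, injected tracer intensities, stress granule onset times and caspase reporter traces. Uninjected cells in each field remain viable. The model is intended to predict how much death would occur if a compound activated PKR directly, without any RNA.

A model fitted straight to these movies would overpredict the compound's effect, perhaps twofold. It would assign to PKR the deaths that also require endosomal signalling through TRIF, which becomes lethal as translation arrest removes cFLIP from its role restraining caspase 8.

1. Before fitting, we will collect injection survival curves spanning 3 to 24 hours for unedited cells and cells lacking PKR, TRIF or both.

2. We will estimate the PKR-only term from PKR-null cells expressing gyrase B–PKR, activated with 10 nM coumermycin. Higher doses will test for a plateau, and a kinase-dead fusion will serve as the control. This term will anchor the compound prediction.

3. We will apply 5 µg/ml extracellular poly I:C with and without coumermycin. Writing S for fractional survival, we will include an interaction if S(both) < S(coumermycin) × S(poly I:C), and check that TRIF deletion removes it.

The route from cytoplasm to endosome is unknown, so we will assign it no transport mechanism. Predictions will apply to HeLa only.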